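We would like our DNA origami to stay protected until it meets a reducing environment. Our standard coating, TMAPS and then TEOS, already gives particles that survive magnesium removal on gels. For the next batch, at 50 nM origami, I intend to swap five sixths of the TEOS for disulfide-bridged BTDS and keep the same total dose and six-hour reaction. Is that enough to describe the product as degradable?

That label could be attached to a shell that glutathione cannot open. Even minority TEOS can determine the coating's behavior, probably by forming an uncleavable network ahead of the slower BTDS.

Replace all the TEOS and compensate for slower growth. Per nucleobase, add six equivalents of TMAPS, then 125 of undiluted BTDS, and rotate for four days.

Evidence is limited and differs among labs, so verify that your particles survive magnesium-free EDTA buffer when unreduced but fall apart in it after three hours in fresh 10 mM glutathione.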